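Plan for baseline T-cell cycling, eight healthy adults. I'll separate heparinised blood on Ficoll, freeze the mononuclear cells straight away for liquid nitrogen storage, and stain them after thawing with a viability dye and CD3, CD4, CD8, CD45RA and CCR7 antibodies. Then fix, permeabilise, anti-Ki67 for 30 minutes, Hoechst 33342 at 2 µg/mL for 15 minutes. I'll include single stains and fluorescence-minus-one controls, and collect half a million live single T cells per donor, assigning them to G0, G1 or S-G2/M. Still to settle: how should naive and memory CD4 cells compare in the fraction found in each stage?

Define naive CD4 cells as CD45RA+ CCR7+, and memory as the CD45RA-negative central and effector populations. G0 is Ki67-negative with 2N DNA, G1 is Ki67-positive with 2N DNA, and S-G2/M is Ki67-positive with more than 2N. The G1 gate will also include recently divided cells that still carry Ki67.

Naive cells divide on a timescale of years, whereas memory cells turn over in weeks to months, so memory cells should be Ki67-positive much more often. Both divide mainly in tissues, leaving few to be caught replicating DNA in blood.

Could freezing distort this by killing cycling cells or weakening their staining? Both subsets share the same vial and staining tube, so a general loss of cycling cells would lower both figures and preserve their order. To erase a severalfold gap, thawing would have to remove most Ki67-positive memory cells while sparing their naive counterparts. Nearly all of these are 2N lymphocytes, which tolerate prompt freezing well, and both Ki67 and DNA remain stainable afterwards. Modest losses won't change the comparison, so frozen cells are suitable.

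Half a million T cells should give roughly 100,000 to 150,000 in each CD4 subset. A frequency of 1% then means over a thousand events, while 0.01% means only ten to fifteen. G1 will be measured well, but S-G2/M will be noisy. Compare the subsets within each donor, as eight pairs.

As rough expectations, naive CD4 cells should be at least 99% in G0 and about 0.2–1% in G1, with almost none in S-G2/M. Memory cells should be about 95–98% in G0 and 2–5% in G1, with S-G2/M probably higher than in naive cells but usually below 0.1%. Both subsets will be overwhelmingly resting, and the clear difference will be a severalfold larger G1 fraction in memory cells.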